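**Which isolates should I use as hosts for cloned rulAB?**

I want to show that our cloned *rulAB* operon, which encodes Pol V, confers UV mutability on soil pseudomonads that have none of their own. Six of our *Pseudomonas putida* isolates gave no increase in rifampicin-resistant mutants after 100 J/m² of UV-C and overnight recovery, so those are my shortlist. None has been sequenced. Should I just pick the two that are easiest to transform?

Picking hosts from a single-dose screen is common, but it can select strains that are easily killed yet perfectly mutable. Dead mutants form no colonies, and recovery overnight disguises the damage. Your six could even carry multiple *rulAB* copies, since those do not guarantee UV tolerance. If your plasmid improved survival, you might credit it with mutability the host already had.

Rebuild the shortlist first. Give portions of independent mid-log cultures 0, 2, 5, 10, 20 or 100 J/m² in the same medium, at equal density and depth, alongside strains with and without Pol V. Check survival straight away. After a night's growth in darkness, determine resistant cells per viable cell. Induction is the treated median over the untreated median; use rank tests with a multiplicity correction. The best dose is not established, so go below 2 J/m² if it gives the peak or kills most cells.

Prefer hosts that stay flat at low doses they survive well, and sequence them for *rulAB* and *imuC*. Then compare your construct with empty vector across the series, because modest induction can occur without Pol V.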